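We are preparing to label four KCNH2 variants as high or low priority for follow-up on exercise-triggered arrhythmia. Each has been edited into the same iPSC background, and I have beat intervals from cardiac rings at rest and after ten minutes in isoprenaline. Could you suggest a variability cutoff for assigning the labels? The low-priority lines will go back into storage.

Any cutoff on those recordings could shelve a dangerous variant. KCNH2 mutations can overexcite sympathetic neurons, whose firing may disrupt rhythm even under propranolol, while isoprenaline can make the same tissue look more orderly.

Innervate each line's rings with its own sympathetic organoids for six weeks. With 100 nM atropine present, apply 30 µM nicotine and measure the initial 30 seconds. Prioritize by the increase in beat-interval standard deviation over baseline, relative to unedited tissues. This is not a validated clinical predictor, so check your labels against carriers' histories.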